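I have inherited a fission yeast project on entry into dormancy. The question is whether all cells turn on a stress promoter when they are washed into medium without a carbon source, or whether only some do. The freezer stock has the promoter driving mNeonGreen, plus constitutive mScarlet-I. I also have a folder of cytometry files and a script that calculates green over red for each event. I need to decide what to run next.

My first concern is whether that script could give me two populations even if every cell expressed the same amount. In budding yeast it could. Removing glucose makes a subset strongly acidic, and those cells lose green while keeping red. The usual pKa listings make the proteins look matched, but reported values in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I.

Taking the fluorescent fraction as 1/(1 + 10^(pKa − pH)), I get roughly 30% green and 90% red at pH 5. That is only an illustration, but a threefold drop would easily pass for failed induction. Scaling to a control median would leave both peaks in place, and reversing the colors would make acidic cells look induced. I don't know how closely fission yeast follows this pattern, so my controls must test it.

First, I'll put mScarlet-I behind the stress promoter and confirm that it still responds to a known stimulus, since a new fluorophore can alter a reporter.

Next, I'll gate out doublets and dividing cells and calculate red height over forward-scatter height, FSC-H. This removes green from the measurement altogether, at the price of using size as an imperfect stand-in for overall expression.

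I'll starve constitutive controls for both proteins in parallel. I need red to track FSC-H and red/FSC-H to stay unimodal, especially with these rod-shaped cells. If constitutive green splits, I can't interpret a matching reporter split as regulation.

I'll also add pHluorin2 to the red strain, leaving out mNeonGreen because their spectra overlap. Low violet-excited over blue-excited green emission will mark acidic cells.

Finally, at about four and eight hours, I'll fit a two-component Gaussian mixture to that signal. If there are distinct groups, I'll compare their red/FSC-H. Only a difference that survives is worth pursuing, and even that might reflect unequal growth.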